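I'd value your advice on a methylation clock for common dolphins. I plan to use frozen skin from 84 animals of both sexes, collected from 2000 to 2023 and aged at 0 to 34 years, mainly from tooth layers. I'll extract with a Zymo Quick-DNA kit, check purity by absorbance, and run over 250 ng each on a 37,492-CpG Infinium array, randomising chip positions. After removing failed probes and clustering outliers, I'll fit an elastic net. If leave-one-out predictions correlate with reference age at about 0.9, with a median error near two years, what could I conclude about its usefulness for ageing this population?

Your clock will be judged against tooth ages, so I would start with that reference. Growth layers become crowded in old dolphins and can be undercounted. Random reading errors tend to worsen your apparent accuracy, whereas a consistent undercount is learned by the model and escapes cross-validation. Errors of a year or two over most of the range would not undermine a signal spanning 34 years, although the oldest ages are less secure. Check that performance holds without the animals aged by other means.

Errors also need not balance at every age. Elastic nets pull predictions towards the middle, and methylation often changes more slowly after maturity, so your oldest animals will probably be underestimated by more than two years. If your ages have a standard deviation of roughly eight years, a correlation of 0.9 implies residual scatter of about three and a half years. That is compatible with your median error and a few larger misses, and it limits longevity estimates much more than general ageing.

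Storage time differs by up to 23 years, but methylation is stable in frozen tissue. To create this correlation, storage would need both to alter it substantially and to track age at death closely, which is unlikely. Plotting residuals against collection year is a sufficient check.

You could conclude that you have a useful skin clock for this population, with about half of comparable animals predicted within two years of their reference age. That assumes tuning occurs within each fold and outliers are removed on technical grounds. It should support approximate individual ages, broad age classes and population age structure. Report error and bias by age band, and give wider intervals for old animals, since the two-year median is not a bound on any individual's error.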